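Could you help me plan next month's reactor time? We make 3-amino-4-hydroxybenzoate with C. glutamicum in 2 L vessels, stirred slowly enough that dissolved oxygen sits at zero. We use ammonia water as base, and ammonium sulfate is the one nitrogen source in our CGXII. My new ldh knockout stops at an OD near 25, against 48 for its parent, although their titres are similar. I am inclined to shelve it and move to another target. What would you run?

Keep the knockout and put urea back in your CGXII. A similar titre from half the cells means about twice the product per biomass, and urea may recover the missing growth. Less acid draws less ammonia, and urea's CO2 may also aid succinate formation and NAD+ recycling. Neither explanation is proven, and the evidence is slim, so test it directly.

1. Replicate both strains with and without 5 g/L filter-sterilised urea, retaining ammonium sulfate. If the knockout gets just one vessel, give it urea. Connect acid for the early pH rise.
2. Use identical stirring, gas flow and fill, because zero dissolved oxygen does not establish equal supply.
3. Track ammonia added, residual ammonium, organic acids and amino acids. Leftover ammonium is no reason to skip urea.
4. Compare titre per dry biomass at one time point, alongside absolute titre.
5. If growth and glucose uptake recover, run both strains in fed-batch with urea and select on titre, yield and volumetric productivity.

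Expect less than a twofold final advantage, and watch for extra succinate and acetate.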